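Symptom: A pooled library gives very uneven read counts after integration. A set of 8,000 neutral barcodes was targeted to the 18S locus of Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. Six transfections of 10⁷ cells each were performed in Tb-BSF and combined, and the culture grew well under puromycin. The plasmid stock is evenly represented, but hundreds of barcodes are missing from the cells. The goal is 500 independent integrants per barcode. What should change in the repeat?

Such counts arise when too few cells found the pool. Even with Cas12a cutting, Tb-BSF yields roughly one transfectant per 2,000 cells, so each barcode had about four founders. Reaching four million this way would take hundreds of transfections.

Keep the cutting, switch to the Lonza Basic Parasite Nucleofector kit for about 20-fold higher efficiency, and load ten times more cells. At about 1% efficiency, four cuvettes should suffice.

1. Per cuvette, heat-sterilize 10 µg of linearized donor and 10 µg of validated 18S crRNA template in 20 µL of water.
2. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, and add the DNA.
3. Pulse once in the kit's cuvette, using X-001 on a Nucleofector 2b.
4. Recover in 20–50 mL. After six hours, add 40 µg/mL puromycin, maintaining Cas12a selection.

The kit's advantage rests on limited evidence, so pilot one cuvette with immediate limiting dilution. Efficiency is −ln(fraction of empty wells) divided by input cells per well. Adjust the cuvette number accordingly, and resequence the finished pool against the plasmids.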